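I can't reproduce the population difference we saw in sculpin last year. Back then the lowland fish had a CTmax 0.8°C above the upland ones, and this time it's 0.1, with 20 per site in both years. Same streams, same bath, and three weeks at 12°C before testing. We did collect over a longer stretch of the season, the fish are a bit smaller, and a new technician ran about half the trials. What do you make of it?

My first suspect is the longer collection season. Three weeks at 12°C may not erase recent stream temperatures, so collection date could mask a difference, or last year's gap could itself have been leftover acclimatisation.

I'd check these in your existing data:

- Plot CTmax against collection date for each site, then compare only fish from last year's window. If the gap returns, season is the likely cause.
- Split the results by technician. Loss of equilibrium is hard to call in a bottom-dwelling fish, and an offset matters most if the new person tested more of one population. If the gap survives in the original technician's trials, agree an endpoint using shared videos.
- Add body mass as a covariate. Size is less likely to matter unless it changed more at one site.

Also fit both years together and look at the site by year interaction. If individual standard deviations are around 0.8°C, the change from 0.8 to 0.1 is only about two standard errors, so sampling variation could explain much of it.

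Next time, collect both sites in the same week, leave loggers in the streams, and balance populations across technicians, scoring blind. Test half at three weeks and half at six to eight, ideally with 20 per site each time. A gap that survives longer holding is much better evidence of a lasting population difference.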